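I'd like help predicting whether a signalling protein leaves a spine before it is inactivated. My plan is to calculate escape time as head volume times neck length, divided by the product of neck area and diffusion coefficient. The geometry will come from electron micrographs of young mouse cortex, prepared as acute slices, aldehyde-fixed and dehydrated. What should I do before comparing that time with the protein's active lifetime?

Calculate a second escape time with head volume multiplied by 1.81. In such slices, fixed heads have about four fifths the width of high-pressure frozen ones, so preparation could nearly halve your estimate. Change only the heads: postsynaptic densities show no detectable length difference, and an effect on necks isn't established. Neither volume is proven to be the living one.

If the lifetime falls outside the two estimates, report the raw result. If it falls between them, calibrate against your own frozen tissue, since the gap differs across labs, and report both raw and calibrated times.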